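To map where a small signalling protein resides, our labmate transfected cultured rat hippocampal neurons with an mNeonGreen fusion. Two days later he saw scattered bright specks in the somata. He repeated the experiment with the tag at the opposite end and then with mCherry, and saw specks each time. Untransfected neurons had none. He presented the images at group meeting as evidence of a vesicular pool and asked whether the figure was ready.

The figure is not ready, because none of these comparisons shows what the tags do alone. Untransfected cells only control for background fluorescence. Changing fluorophore was sensible, but mCherry itself aggregates in vivo. Unfused mNeonGreen, despite being monomeric in vitro, produces largely immobile foci in nematode neuronal somata, prominently at high expression and more weakly from one gene copy. Moving it or using less DNA could leave such foci in place. The evidence is slim and does not cover rat neurons, so he should test his own cultures.

He should transfect mNeonGreen alone, matching promoter, expression, cell type and culture age, then compare speck size and frequency in unsaturated images. He should also remake the fusion with monomeric EYFP, checking for A206K, since that variant stays evenly distributed in nematode neurons even when overexpressed. The two fusions need similar, near-native expression so that dose cannot explain a difference. A lysosomal marker would show whether the tag is collecting in lysosomes.

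He can claim a vesicular pool if the specks persist with monomeric EYFP, are absent from the tag-only cells, and coincide with a vesicle marker. Until then, they remain possible tag aggregates.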